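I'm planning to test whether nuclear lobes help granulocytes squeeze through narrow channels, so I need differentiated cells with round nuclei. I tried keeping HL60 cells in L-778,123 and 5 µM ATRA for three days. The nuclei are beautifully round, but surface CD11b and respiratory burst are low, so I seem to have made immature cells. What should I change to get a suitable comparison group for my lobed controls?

Most people would lower the dose until CD11b returned, but that risks bringing back the lobes, and your cells may already be differentiating. Ongoing exposure suppresses surface CD11b, burst and lobulation without necessarily stopping the granulocytic program.

Shorten the exposure instead. Treat with ATRA plus compound or vehicle, wash out both agents at 24 hours, and culture until Day 3. Keep continuous versions of both, along with untreated and compound-only flasks.

Establish differentiation by RT-qPCR for ITGAM, ITGB2 and JAML. With a reference you have confirmed is stable, take ΔCt as target minus reference, then calculate fold change as 2^(−ΔΔCt) relative to untreated cells. Look for the ATRA control's pattern, far above untreated and compound-only levels. The continuous flask matters because recovery alone could reflect a reversible block.

Next, verify that the washed cells gain surface CD11b and burst while remaining unlobulated. Those cells and their washed vehicle partners are your comparison groups. The compound's full set of targets is uncertain, so also compare movement through wide channels before attributing differences to nuclear shape.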